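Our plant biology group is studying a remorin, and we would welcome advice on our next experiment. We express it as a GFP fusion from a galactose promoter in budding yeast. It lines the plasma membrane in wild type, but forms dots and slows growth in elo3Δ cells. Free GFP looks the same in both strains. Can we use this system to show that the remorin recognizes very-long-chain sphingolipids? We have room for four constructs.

Spend one slot on an inert protein that goes to the plasma membrane, because your interpretation depends most on that comparison. Losing ELO3 can displace even lipid-anchored GFP and make it mildly harmful. Free GFP never travels to the membrane, so its normal appearance cannot exclude this explanation.

1. Attach the final nine residues of Ras2 to the very end of GFP, leaving that C terminus free for lipidation.
2. Run it beside your remorin, free GFP and a binding-impaired remorin, all in one backbone with one promoter.
3. Establish that it reaches the cell edge in wild type, permits normal growth and accumulates to roughly the remorin's level.
4. Induce every construct in both strains. Image at about six hours and assess growth at about three days.
5. Express each construct's elo3Δ growth as a fraction of its wild-type growth, and compare the remorin with anchored GFP.

If both form dots equally, the dots are no evidence of lipid recognition. The remorin could still cause a greater growth loss, and that excess would merit follow-up. Recognition itself would need a direct binding assay.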